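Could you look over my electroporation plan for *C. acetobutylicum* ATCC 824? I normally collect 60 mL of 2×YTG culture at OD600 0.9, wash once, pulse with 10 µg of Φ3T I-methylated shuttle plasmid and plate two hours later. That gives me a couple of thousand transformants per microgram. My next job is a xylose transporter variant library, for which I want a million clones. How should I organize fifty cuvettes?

Harvest at OD600 0.2–0.25 from five times as much culture before you commit to fifty cuvettes. With an extra wash and longer recovery, this can improve yield by about three orders of magnitude, whereas more pulses only repeat an inefficient preparation.

Inoculate 310 mL of 2×YTG with 10 mL of vigorously growing starter. At the target density, spin at 5,000 × g for 10 minutes at 4°C. Wash twice in ice-cold anaerobic 270 mM sucrose, 10 mM sodium phosphate, pH 7.4. Resuspend in 1.6 mL and add DMSO to 10%. Spare cells reportedly keep at −80°C.

Pulse 590 µL with at least 10 µg of methylated DNA in a chilled 4 mm cuvette at 2.0 kV, 25 µF and infinite resistance. Recover in 10 mL of 2×YTG at 37°C for at least four hours, then plate tenfold dilutions.

The evidence is thin and other laboratories have had mixed success, so try your shuttle plasmid in both preparations first. Match their recovery times, because cell division inflates counts.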